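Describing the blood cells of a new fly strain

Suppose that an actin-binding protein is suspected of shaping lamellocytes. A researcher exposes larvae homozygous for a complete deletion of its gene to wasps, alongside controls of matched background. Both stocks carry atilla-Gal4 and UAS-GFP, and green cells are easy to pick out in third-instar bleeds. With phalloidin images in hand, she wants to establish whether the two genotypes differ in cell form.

Compare the labeled cells directly between genotypes, using identical segmentation settings and keeping the existing driver. Record area and calculate circularity as 4π × area / perimeter². Score the images blind, and treat each larva or independent pool as a replicate.

Driver timing and strength become a concern when Gal4 has to remove a protein through RNAi. Because atilla-Gal4 starts during differentiation and is relatively weak, protein may survive the roughly two days in which lamellocytes form. The earlier, stronger Tep4-Gal4 is preferable for that job. In these larvae, however, the gene has been missing since fertilization. Gal4 merely supplies a label, and the label is readily visible, so rebuilding the stocks would gain nothing.

The ordinary precautions apply. Match spreading times, and leave out prepupae, whose lamellocytes are bigger and longer. Tally dorsal ruffles separately, since they can change within a normal outline. If the genotypes differ, restore the gene with a rescue construct to confirm that the deletion is responsible.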